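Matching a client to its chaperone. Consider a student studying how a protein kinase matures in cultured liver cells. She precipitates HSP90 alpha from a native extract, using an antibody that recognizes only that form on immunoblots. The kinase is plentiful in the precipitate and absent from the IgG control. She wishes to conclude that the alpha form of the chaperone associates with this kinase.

Antibody specificity must be established under the conditions of use. A reagent that ignores denatured HSP90 beta may capture the folded protein and its clients, while IgG reports only nonspecific sticking. The student should therefore probe input, IgG and precipitate for alpha, beta and the kinase, then run the identical experiment in alpha-knockout cells. The knockout is essential because it removes any chance of beta arriving bound to alpha. If beta and the kinase both remain above background, the antibody cross-reacts and the isoform is unresolved. If both disappear despite remaining in the input, kinase recovery requires alpha.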